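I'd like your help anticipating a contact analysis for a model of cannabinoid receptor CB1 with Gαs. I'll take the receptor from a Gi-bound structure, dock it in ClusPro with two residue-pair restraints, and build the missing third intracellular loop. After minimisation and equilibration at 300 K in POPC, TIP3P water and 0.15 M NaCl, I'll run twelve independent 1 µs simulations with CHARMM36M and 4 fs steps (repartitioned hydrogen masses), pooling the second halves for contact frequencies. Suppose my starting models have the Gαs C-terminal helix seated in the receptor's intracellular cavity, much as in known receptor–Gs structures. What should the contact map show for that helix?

The main thing that could blur your map is divergence between runs, since pooling twelve different poses would give frequencies describing no single complex. That would require the C-terminal helix, α5, to withdraw or change register in a substantial share of them. Starting from a seated, native-like pose, with hydrophobic side chains buried in an already active receptor, this is unlikely within 1 µs. The rebuilt loop and distant parts of Gαs will wander much more, and per-run maps will show whether the core contacts are shared.

Your Gi-bound template may also have a narrower TM6 opening than Gs prefers. Because the helix already fits, I would expect local adjustment of TM6 and the helix tip, changing individual contacts while preserving the overall footprint.

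The map should therefore show persistent contacts between roughly the last fifteen Gαs residues and the cytoplasmic ends of TM3, TM5 and TM6, plus ICL2. In long-isoform numbering, expect Tyr391 near Arg214 (3.50), and Leu388, Leu393 and Leu394 against the TM5/TM6 surface, around positions 5.61, 5.65, 6.33 and 6.37. Ile383, Gln384 and His387 should contact the end of TM3 and ICL2, while Asp381 and Arg385 face the TM5 extension. Glu392 should make more intermittent contacts near the TM7–helix 8 junction, and ICL3 contacts will be the most variable. This would describe a plausible canonical Gs interface, although the two restrained pairs, and the starting pose generally, are inputs and cannot independently demonstrate coupling.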